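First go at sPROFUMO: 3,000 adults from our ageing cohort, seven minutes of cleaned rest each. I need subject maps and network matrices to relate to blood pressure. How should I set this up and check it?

I'd fit about 100 modes to all 3,000 people, with 25 as a reference and 150 for comparison, after a trial on 200 to 300. Even with short scans, larger fits tend to give sparser, more consistent matrices, probably because coarse modes merge distinct signals and create spurious edges. This is less certain if your TR exceeds a second.

1. Put everyone in the same space with the same mask, smoothing to about 5 mm FWHM. Surface data help with atrophy if you have them. Inspect registration in the oldest brains, and set motion exclusions beforehand.
2. Supply the correct TR for the haemodynamic model, start with random batches of about 50, and keep the default learning settings. Allow enough batches for everyone to be visited several times. Use the trial to measure memory, disk space and run time.
3. Check that the group maps stop changing and the free energy levels off, allowing for batch noise. Set aside empty or artefactual modes and count the survivors. If few remain, check for uneven smoothness or subject-level SVD reduction.
4. Repeat with another seed, and ideally in two halves of the cohort. Match modes by spatial correlation and keep those that recur, both broad networks and subcomponents. If many stay unstable, use fewer. Choose among stable fits by cross-validated prediction of a trait outside your analysis.
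5. Inspect a few dozen subjects across ages. Their maps should be recognisable without being copies of the group (correlations of 0.1 to 0.99), and their matrices should clearly resemble the group average.
6. Export maps, amplitudes and partial correlations. Compare the model's matrices with ridge partial correlations from its time courses, starting at a penalty of 0.01. Shared priors inflate agreement, so check that split halves identify individuals using time courses regressed from the data without those priors.
7. Relate these to blood pressure, adjusting for age, age squared, sex, motion, head size, site and antihypertensive treatment. Use permutation testing, for example in PALM, and add BMI and atrophy in sensitivity analyses.

Blood pressure affects vascular responses, so a BOLD association need not be neural. See whether edge effects survive adjustment for amplitudes and white matter hyperintensity burden.

Run group ICA with dual regression alongside. It is a cheap benchmark and your fallback if the modes prove unstable, although it separates spatial from temporal differences less well.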